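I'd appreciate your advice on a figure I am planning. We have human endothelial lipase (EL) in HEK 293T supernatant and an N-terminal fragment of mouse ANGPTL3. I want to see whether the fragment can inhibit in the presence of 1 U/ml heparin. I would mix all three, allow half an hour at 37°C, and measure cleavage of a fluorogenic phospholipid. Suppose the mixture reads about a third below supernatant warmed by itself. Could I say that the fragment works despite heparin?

You could not yet say so, because heparin alone can produce a drop of that size. In your kind of preparation, 1 U/ml shortens EL's half-life at 37°C by something like 40%, even as it blocks ANGPTL3 inhibition. Your fragment might be contributing nothing. Here is how I would build the figure.

1. Lay out four groups: EL alone, EL with fragment, EL with heparin, and EL with both. The heparin-only group is the one your claim depends on.

2. Supply them from a single harvest made with 0.1 U/ml heparin, diluted to a carryover of 0.008 U/ml. That gives a useful yield and keeps the groups without added heparin responsive to ANGPTL3.

3. Hold the enzyme cool until mixing, then give all four exactly 30 minutes at 37°C. Don't lower the temperature to save activity, as inhibition will weaken considerably.

4. Calculate 1 − (fragment / EL alone) from the rates to establish that the fragment works at all. Then calculate 1 − (both / heparin only) to see whether it works in heparin.

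5. If you also want to describe the heparin-only loss as instability, read vehicle and heparin samples after 0, 15 and 30 minutes at 37°C. Add heparin to a spare 30-minute vehicle sample immediately before its reading. A difference that builds only during warming indicates faster decay. An instant fall points toward direct inhibition or interference with detection, in which case you should equalize heparin and try a different substrate.

Avoid writing that heparin unfolds the enzyme. Nobody knows whether the faster decay comes from direct action on EL or involves something in the stock or medium.

Claim inhibition despite heparin only if the combined group falls reproducibly below the heparin-only group. If those two agree while the fragment inhibits at low heparin, conclude that heparin blocks it.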